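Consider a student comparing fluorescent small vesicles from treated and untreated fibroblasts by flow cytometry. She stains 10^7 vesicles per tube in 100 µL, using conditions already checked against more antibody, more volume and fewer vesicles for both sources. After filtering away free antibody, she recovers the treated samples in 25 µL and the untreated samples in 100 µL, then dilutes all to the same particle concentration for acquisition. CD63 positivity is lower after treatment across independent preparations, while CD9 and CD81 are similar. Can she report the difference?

You may recall that a small volume can produce exactly this pattern. When the same number of vesicles is incubated with the same antibody concentration in a quarter of the liquid, the CD63-positive percentage can drop about fourfold while CD9 and CD81 stay put. Even doubling the antibody may fail to restore it.

But look at when her volumes differed. Every sample met its antibody in 100 µL, at the same input, under conditions verified for both sources. The 25 µL appears only after labeling was over and free antibody had been removed. A recovery volume cannot reach back and limit the incubation, and she equalized particle concentrations before running the samples.

So she proceeds as usual. She triggers on vesicle fluorescence and gates against matched isotypes. She confirms that aborted events stay below 5%, that counts follow dilution, that detergent abolishes the positives, and that antibody alone gives few events. Then she compares the groups, treating independent preparations as her replicates, and reports the lower CD63-positive percentage. She has no reason to restain.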